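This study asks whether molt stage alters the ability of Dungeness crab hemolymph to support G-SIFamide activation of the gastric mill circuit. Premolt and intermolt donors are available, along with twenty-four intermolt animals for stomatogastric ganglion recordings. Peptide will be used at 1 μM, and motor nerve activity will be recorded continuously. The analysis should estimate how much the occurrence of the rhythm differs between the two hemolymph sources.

**Allocation.** Each ganglion will be randomized to one molt stage, twelve per group, and only its first exposure to peptide in hemolymph will count. In Cancer borealis, one such exposure nearly abolishes subsequent gastric mill activation for hours while leaving pyloric acceleration intact. If Dungeness crabs behave similarly, a paired design would pass its recovery checks and still understate the difference, even with balanced order.

**Recording.** All donors will fast for at least 24 hours. Desheathed ganglia will sit in 300–500 μL petroleum jelly wells and rest for 30 minutes after descending inputs are severed. They will receive saline and then 1 μM peptide in saline, for 15 minutes apiece, followed by 60–90 minutes of saline superfusion. Next come 15 minutes in fresh, chilled hemolymph and, immediately afterward, 15 minutes in the same hemolymph with newly added peptide. Every incubation will begin with three exchanges and be handled alike to equalize warming.

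**Scoring.** A blinded reader will skip the opening minute and grade four 200-second windows as rhythmic, irregular, or nonrhythmic. The marker will be inferior cardiac bursts lasting one second or more, together with pyloric interruptions and coordinated lateral gastric, anterior median, and dorsal gastric activity. Requiring lateral and dorsal gastric alternation would reject real rhythms, because dorsal gastric timing varies.

**Comparison.** Each ganglion will contribute its rhythmic windows divided by four and its count of prolonged bursts. We will report group differences with confidence intervals and test them by permuting ganglion labels. Windows are correlated and will not count as replicates.

**Limits.** Neither the desensitization nor the burst pattern can be assumed in this species. We will inspect the pattern in pilot ganglia, then wash them and repeat the strongest treatment. Future work will use a crossover only if the gastric mill response itself returns at full strength.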